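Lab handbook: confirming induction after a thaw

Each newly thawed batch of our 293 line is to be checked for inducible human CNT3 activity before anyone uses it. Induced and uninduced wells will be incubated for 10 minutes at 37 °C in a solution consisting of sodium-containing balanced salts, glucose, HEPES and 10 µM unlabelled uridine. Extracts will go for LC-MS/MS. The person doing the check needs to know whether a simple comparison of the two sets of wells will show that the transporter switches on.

The ordinary on/off comparison works here. The ratio suffers when 5 µM dipyridamole is added to this assay, because it raises the control proportionally more than the induced signal and halves the separation. Our solution contains no inhibitor, so that problem does not arise.

1. Seed replicate wells at equal density and induce half. Matching the cell numbers makes the signals comparable.
2. Make the uptake solution as listed. Adding 50 nM nitrobenzylthioinosine (NBMPR) would widen the ratio only slightly, and a check of induction does not need it.
3. Give every well the same 10 minutes at 37 °C, since uptake depends on time and temperature.
4. Wash promptly with cold buffer and extract. Uridine left outside the cells would otherwise count as uptake.
5. Divide the mean induced signal by the mean uninduced signal. Working cells give close to twentyfold without inhibitor, which is easy to recognise.
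6. Record both signals and their ratio so that later batches can be compared. When the induced wells show that clear increase, release the batch for use.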